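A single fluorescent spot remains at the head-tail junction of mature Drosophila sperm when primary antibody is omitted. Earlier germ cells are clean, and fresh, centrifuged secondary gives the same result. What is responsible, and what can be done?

Most likely the secondary is binding directly to something at the sperm neck, around the centrioles. Many goat and donkey IgG conjugates do this in mature fly sperm, across target species and dyes, while leaving earlier germ cells clean. Aggregates are unlikely after spinning. Autofluorescence is the other candidate, followed by a fluorescent transgene in the stock.

Image a slide with no antibodies at the same settings. If the spot disappears, it's the secondary. Switch to an alpaca VHH nanobody or chicken IgY secondary, which are less likely to bind here, and test it alone first. Failing that, use a tagged protein or a directly labeled primary. An IgG primary might stick too, so include matched nonimmune IgG.

If you must use goat or donkey reagents, block for an hour in 5 to 10% serum from the secondary's host, use a highly cross-adsorbed F(ab')2 secondary at about 1:1000, and wash with 0.1% Triton and 300 mM NaCl. You can also preabsorb against fixed testes. The binding mechanism is unknown, so these may not work.

If the spot remains without antibodies, check the genotype and move to far-red, where autofluorescence is weaker. Either way, keep a no-primary control beside every sperm staining.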